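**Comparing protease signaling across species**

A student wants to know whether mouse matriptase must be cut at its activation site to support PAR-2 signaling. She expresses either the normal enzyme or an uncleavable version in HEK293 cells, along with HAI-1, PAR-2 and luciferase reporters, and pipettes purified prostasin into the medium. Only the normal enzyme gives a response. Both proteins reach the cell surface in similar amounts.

These observations cannot establish a need for cleavage. Soluble prostasin can stimulate wildtype matriptase while leaving a functional zymogen silent, an error that surface measurements cannot expose. Zymogen-locked R614Q signals about as well as wildtype when the cells make their own active, anchored prostasin.

The student should therefore supply prostasin as DNA. Each well of a 24-well plate receives 100 ng of full-length prostasin plasmid with its anchoring signal intact, 100 ng each of matriptase, HAI-1 and PAR-2 plasmids, 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter. She changes the medium at 18 and 48 hours, serum-starves overnight and reads both luciferases. Each firefly/Renilla ratio is divided by the no-matriptase ratio for the same prostasin condition. Omitting or catalytically inactivating either protease should leave signal near background.

If the mutant now responds, cleavage is dispensable in this assay. The zymogen may need its partner in the same membrane, but that explanation rests on one overexpressed mutant. Running both formats will show whether her mouse constructs behave likewise.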